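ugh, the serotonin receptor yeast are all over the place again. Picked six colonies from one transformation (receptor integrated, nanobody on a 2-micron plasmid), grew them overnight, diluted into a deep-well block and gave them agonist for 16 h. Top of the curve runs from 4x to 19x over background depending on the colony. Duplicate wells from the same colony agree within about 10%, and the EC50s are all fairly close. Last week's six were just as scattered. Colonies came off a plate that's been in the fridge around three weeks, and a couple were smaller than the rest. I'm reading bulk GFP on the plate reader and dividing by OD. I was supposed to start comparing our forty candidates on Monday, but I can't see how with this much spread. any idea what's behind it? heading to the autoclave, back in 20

My best bet is 2-micron copy number. Each transformant carries a different plasmid load, so nanobody levels vary between colonies while duplicate wells agree. Similar EC50s with different maxima would also fit varying fractions of cells responding. The fix is to integrate the nanobody at one locus, or use a CEN/ARS plasmid as the quicker option, checking that the lower expression still gives an effect.

Next I'd suspect the colonies themselves. Three weeks in the fridge makes recovery uneven, and the small ones may be petites or burdened by high expression. Restreak on selective medium and patch onto glycerol, where petites won't grow. The 16 h incubation could add to this, because cultures saturate at different times and GFP/OD becomes unreliable. Start all wells at the same OD from log-phase cultures, keep selection on, and try reading at 4 to 6 h, starting around OD 0.1 to 0.2. Check the raw no-agonist values too, since a small, noisy denominator can swing fold induction considerably.

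The quickest way to separate these is to run six fresh nanobody colonies beside six empty-vector colonies, with no agonist and a top dose. If only the nanobody set scatters, blame expression. If both do, look at growth and the host strain, and restreak the host from its freezer stock if necessary. If you have a cytometer, put today's highest and lowest cultures through it. Two populations suggest plasmid loss or nonresponding cells, while a shift of the whole peak suggests dosage or physiology.

Monday can still work as a rough first pass. Use fresh transformants and pool about ten normal-sized colonies per culture to average out the variation, with three independent pools per candidate. Put an irrelevant nanobody and a receptor-only control on every block, and compare EC50s as well as maxima. Try the pooling on one construct first if there's time, then integrate your best five to ten before trusting their order.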